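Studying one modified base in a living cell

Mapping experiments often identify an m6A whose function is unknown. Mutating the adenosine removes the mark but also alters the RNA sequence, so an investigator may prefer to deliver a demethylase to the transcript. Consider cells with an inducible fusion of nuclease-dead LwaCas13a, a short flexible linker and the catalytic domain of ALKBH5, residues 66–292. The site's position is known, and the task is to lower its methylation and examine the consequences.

Success depends chiefly on having the guide pair across the modified base. This is counterintuitive, because ALKBH5 favours single-stranded RNA, but a guide that stops even 3 nt short may produce no editing. Full-length ALKBH5 on dCas13b reportedly reaches much farther, and its spacing rules should not be imported. Weaker nonspecific RNA binding by the isolated domain may explain the difference.

1. Designate the methylated adenosine as position 0. Select a unique 28-nt stretch that includes it, and write the reverse complement as the spacer. Positions −14 to +13 are a sensible starting choice.

2. Where possible, build two or three such guides and retain the most effective, since the ideal register is unknown. Treat any flanking guide as a probable negative control.

3. For questions about YTHDF2-mediated decay, direct the editor to the cytoplasm. A nuclear editor may remove the mark yet leave RNA levels unchanged.

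4. Allow about 24 hours after induction, then perform SELECT, in which methylation impedes probe elongation and ligation ahead of qPCR. In each sample, ΔCt = Ct(target) − Ct(unmethylated position on the same transcript). Then ΔΔCt = ΔCt(induced) − ΔCt(uninduced), and relative product = 2^(−ΔΔCt). More product signifies less m6A. Removal is normally incomplete. MeRIP can understate it because a peak pools nearby sites, and close neighbours should be assayed individually.

5. Include a non-targeting control and pair the working guide with the inactive H204A fusion. A bound guide can itself obstruct a reader protein, so a fall in input-normalised RNA immunoprecipitation signal reflects demethylation only to the extent that it exceeds the fall with H204A.

Direct evidence for so sharp a boundary is slim, and including a flanking guide lets you check it at your own site. If the Cas13, linker or enzyme is changed, determine the working window again by tiling guides across and beside the adenosine.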